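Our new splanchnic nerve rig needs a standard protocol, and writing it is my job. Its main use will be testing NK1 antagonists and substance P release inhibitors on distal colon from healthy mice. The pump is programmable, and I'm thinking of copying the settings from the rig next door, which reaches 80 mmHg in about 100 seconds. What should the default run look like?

Copying those settings would hide the drugs we care about. Aprepitant and cromolyn show no detectable effect with them, whereas each trims about a third from the response to slow filling to 120 mmHg.

My protocol will specify 10 µM each of atropine and nifedipine, then two reference fills from 0 to 40 mmHg at 1 mL/h against a closed outflow. Separate preparations will receive compound, vehicle or 10 µM aprepitant, continued through one 0-120 mmHg fill at that rate. We'll compare pressure-response areas, with baseline-subtracted firing expressed as a percentage of the second reference peak.

Is that sure to work? I can rely on it to reveal aprepitant and cromolyn in healthy mouse distal colon. It isn't established for other release inhibitors, so a new one may or may not show an effect. Nor can I promise that a quicker or lower-pressure version would do, since time is only the likely explanation. The full slow fill goes in as our default.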